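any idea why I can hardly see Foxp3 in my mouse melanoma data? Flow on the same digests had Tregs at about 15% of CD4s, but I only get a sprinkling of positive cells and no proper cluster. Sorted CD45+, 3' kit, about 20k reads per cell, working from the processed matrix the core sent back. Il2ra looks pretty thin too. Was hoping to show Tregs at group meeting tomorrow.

My best bet is dropout. Foxp3 and Il2ra are modestly expressed and often missed at 20k reads per cell. Tregs will also be scarce: if CD4s are 10% of your CD45+ cells, 5,000 cells contain only about 75, which easily merge into a larger T cell cluster.

Here is what I'd do tonight:

- Subset the T cells, recompute variable genes and PCA, and recluster with about 20 PCs at resolution 1 to 1.5. Repeat on CD4s if you have a few hundred.
- Score Foxp3, Il2ra, Ikzf2, Ctla4, Tnfrsf4 and Tnfrsf18 with UCell or AddModuleScore. Activated T cells share several, so look for high scores where the Foxp3-positive cells concentrate.
- Plot normalised RNA values with positive cells on top (order = TRUE in Seurat), and skip imputation.

If the markers converge on very roughly 15% of CD4s, you have your Tregs. If T cells overall are scarce compared with flow, ask the core for the raw matrix and their cutoffs, since filtering can remove small lymphocytes. Get the web summary too, as deeper sequencing mainly helps when saturation is low.

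For tomorrow, show the T cell UMAP and a marker dot plot beside your flow. Even without a separate cluster, you can fairly label a region as Treg-enriched and use flow for the frequency.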